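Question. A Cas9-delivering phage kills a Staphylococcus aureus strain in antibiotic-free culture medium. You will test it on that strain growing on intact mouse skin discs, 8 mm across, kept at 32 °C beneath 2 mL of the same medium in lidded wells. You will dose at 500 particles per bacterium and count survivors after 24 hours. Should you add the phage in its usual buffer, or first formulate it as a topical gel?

Model answer. A mismatched guide is the obvious worry, but the phage already kills this very strain.

More relevant is that a treatment needing hours of work from its target is moving onto a surface, where conditions may stop supporting that work. On exposed skin, a small liquid dose dries in about 15 minutes and can give no detectable killing, probably because dehydrated bacteria cannot make enough Cas9 and guide RNA. Hydrogel is the vehicle to use there.

That failure requires the site to lose its water. These discs lie under medium for the whole experiment, so the bacteria stay hydrated through adsorption, expression and killing. A gel would supply no moisture that they lack. Add the phage in its usual buffer, and compare survivors with those in wells given non-targeting phage.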